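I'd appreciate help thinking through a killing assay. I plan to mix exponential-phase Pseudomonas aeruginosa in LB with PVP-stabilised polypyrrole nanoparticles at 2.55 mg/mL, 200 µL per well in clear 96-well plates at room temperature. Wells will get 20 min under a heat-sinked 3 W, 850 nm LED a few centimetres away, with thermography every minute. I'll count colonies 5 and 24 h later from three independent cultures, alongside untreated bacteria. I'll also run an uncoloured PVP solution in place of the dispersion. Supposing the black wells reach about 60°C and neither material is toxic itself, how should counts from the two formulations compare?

The detail that matters is the wavelength. At 850 nm, polypyrrole absorbs strongly, while water, LB, PVP and clear polystyrene absorb very little. Could the lamp still heat the broth enough to kill without particles? A 200 µL well is about 6 mm deep, and water absorbs only roughly 2–3% of 850 nm light over that path, whereas the black dispersion should take up nearly all of it. If the black wells rise by 35–40°C, the clear ones should gain about a degree from direct absorption, and perhaps a few more from the LED's warmth. That leaves them comfortable for P. aeruginosa, which grows even at 42°C. Your illuminated PVP wells and thermography will also record this background directly.

The two formulations should therefore differ sharply. PVP wells should give counts close to those of untreated bacteria, with both continuing to grow. At about 60°C, P. aeruginosa dies within minutes, so polypyrrole wells should be several orders of magnitude lower, possibly below detection, depending on how much of the 20 minutes they spend near that temperature.

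Expect the clearest gap at 5 h. If the wells remain in LB until 24 h, any survivors can regrow and narrow it, while completely killed wells will still yield no colonies. With neither material toxic, you can attribute the difference to photothermal heating by the nanoparticles.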